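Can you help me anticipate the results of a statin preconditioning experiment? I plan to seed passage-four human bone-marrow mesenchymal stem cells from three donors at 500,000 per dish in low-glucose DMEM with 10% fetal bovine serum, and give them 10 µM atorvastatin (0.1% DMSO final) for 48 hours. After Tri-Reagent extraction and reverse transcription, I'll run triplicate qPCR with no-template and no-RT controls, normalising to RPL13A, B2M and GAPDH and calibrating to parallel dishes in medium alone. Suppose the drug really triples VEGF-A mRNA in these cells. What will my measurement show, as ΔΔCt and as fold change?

With amplification near 100% efficiency, each doubling of template brings the threshold forward by one cycle. Tripling VEGF-A mRNA therefore lowers its Ct by log2(3), or about 1.58 cycles, relative to the references. Normalising to the mean Ct of RPL13A, B2M and GAPDH corrects for differences in RNA input and reverse transcription, and it dampens small shifts in any one of those genes.

Your calibrator dishes receive medium alone, so the comparison strictly includes any effect of the DMSO. To mimic or hide this response, however, the solvent would have to change VEGF-A by something approaching threefold. At 0.1% for 48 hours, DMSO is generally well tolerated by these cells, and marked effects on growth and expression are mainly a concern at around 1% and above. Any shift here is likely to be a few tenths of a cycle at most, comparable to ordinary variation between dishes and well short of the drug's effect.

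Average the technical triplicates and calculate ΔΔCt against each donor's own calibrator, which removes baseline differences between donors. For example, a ΔCt of 6.0 in untreated cells would fall to about 4.4 after atorvastatin. Individual donors might scatter from roughly 2.5-fold to 3.7-fold through measurement noise alone.

Your measurement should show a ΔΔCt of about −1.6, corresponding to an approximately threefold increase in VEGF-A mRNA.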